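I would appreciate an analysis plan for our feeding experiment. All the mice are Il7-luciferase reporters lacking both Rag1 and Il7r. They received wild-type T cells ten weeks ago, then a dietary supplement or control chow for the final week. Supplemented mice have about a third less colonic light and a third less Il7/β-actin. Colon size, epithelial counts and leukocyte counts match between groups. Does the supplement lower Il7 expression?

Compare each readout directly between diets, using mice as replicates, and report lower expression if the confidence intervals support it.

In receptor-competent lymphopenic hosts, T cells consume IL-7, shrinking the epithelium and apparently relieving receptor-dependent Il7 repression. Light can then fall while Il7/β-actin rises, because normalization largely cancels the cell loss. Reports of that pattern are mixed, so check it if you change hosts. Yours lack the receptor and have matching epithelial counts, so the ordinary reading applies.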